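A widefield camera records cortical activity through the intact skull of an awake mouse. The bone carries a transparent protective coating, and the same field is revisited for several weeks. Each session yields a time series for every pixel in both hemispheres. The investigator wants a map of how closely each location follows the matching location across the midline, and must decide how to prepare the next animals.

A hasty map would show weak connectivity wherever the coating hides the brain. Model each pixel as y = a·s + n, where s is cortical signal, a is transmission, and n is noise. Beneath an opaque defect, a approaches zero, so correlation with the mirror pixel collapses.

Both partners must therefore be discarded. If a fraction f is obscured independently on each side, only (1 − f)² of pairs survive. Hiding a tenth costs nearly a fifth.

Rescaling cannot recover that signal, so f must be minimized during surgery. Cyanoacrylate and methacrylate harden unprompted and tend to preserve flaws. What follows is a coating that waits, such as the UV-cured adhesive NOA61.

Apply it centrally to dry bone, add a coverslip, and top up from the sides. Eliminate all bubbles under magnification, and only then cure, with the eyes shielded. Pretreatment is unnecessary, because EDTA reveals no measurable extra vasculature and urea/detergent clarity seldom lasts.

The advantage has not held in every laboratory, so measure f weekly as obscured area divided by window area.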